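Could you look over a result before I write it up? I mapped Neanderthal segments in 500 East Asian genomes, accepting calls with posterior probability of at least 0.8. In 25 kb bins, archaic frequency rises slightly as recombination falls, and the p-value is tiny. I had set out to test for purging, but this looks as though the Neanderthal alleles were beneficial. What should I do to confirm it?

Most people would add genomes or tighten the cutoff first. Neither settles it, because extra genomes repeat the same omissions and stricter calling tends to discard more short tracts. Long tracts, which persist where recombination is low, are the easiest to call, and that alone could give your negative slope.

Instead, run two other callers on your samples, and derive frequencies from unthresholded posteriors as well as several cutoffs. Interpolate everything, including log recombination, to equal spacing. Take maximal overlap Haar wavelet coefficients per chromosome, which separates the scales your bins combine. At each scale, correlate map against map, then map against recombination, with length weighting and a chromosome jackknife.

Expect the maps to have little in common from tens to hundreds of kilobases and to line up only past several megabases. Base your paper on scales where both the maps and the sign are stable, and check gene density. If the negative sign comes and goes with the settings, suspect detection. Real benefit is not excluded, but even unanimous callers could share this bias.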